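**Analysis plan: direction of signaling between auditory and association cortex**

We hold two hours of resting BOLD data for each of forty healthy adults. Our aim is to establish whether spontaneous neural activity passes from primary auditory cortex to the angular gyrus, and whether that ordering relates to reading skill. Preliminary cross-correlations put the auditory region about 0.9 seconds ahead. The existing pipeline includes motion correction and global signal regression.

We will correct for regional hemodynamic timing before inferring any direction. A lead this large most likely reflects a faster local vascular response, more than blood transit or neural propagation, and synchronous input could produce it. Global signal regression is insufficient, even with voxelwise shifts, because network signals carry similar delays.

1. Before regression, we will filter to 0.01–0.1 Hz, upsample to 0.2 seconds, and find each voxel's best-correlated shift against the gray matter mean within ±6 seconds. Peaks must exceed about 0.3, a cutoff checked against an autocorrelation-adjusted null.
2. Because published findings are mixed, we will verify the interpretation here. We will extract networks by spatial then temporal independent component analysis, map lags against each network's own time course, and correlate centered network and global maps. Fisher-transformed correlations will be tested across participants.
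3. If they agree, we will advance each voxel's series by its global lag, then re-estimate direction and its relation to reading.

Conclusions will remain tentative, since this correction is approximate and the global signal may have neural sources.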